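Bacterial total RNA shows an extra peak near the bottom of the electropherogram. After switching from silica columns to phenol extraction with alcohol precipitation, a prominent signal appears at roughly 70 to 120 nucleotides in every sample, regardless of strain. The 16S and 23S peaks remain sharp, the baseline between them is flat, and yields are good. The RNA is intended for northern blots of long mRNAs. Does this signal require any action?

No action is needed. The peak is almost certainly tRNA (about 75 to 90 nucleotides) and 5S rRNA (about 120). Standard silica columns lose much of the RNA below 200 nucleotides, whereas phenol extraction and precipitation retain it. Sharp 16S and 23S peaks with a flat baseline show that the RNA is intact, even if the software gives a slightly lower integrity score.

These small RNAs run well ahead of long mRNAs and won't interfere with your northerns. They do contribute to the absorbance reading, often around 10 to 20% of the total, so the same loaded mass contains slightly less mRNA than before. Load your usual 5 to 10 µg, compare samples extracted by the same method, and check loading against the 16S and 23S bands.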